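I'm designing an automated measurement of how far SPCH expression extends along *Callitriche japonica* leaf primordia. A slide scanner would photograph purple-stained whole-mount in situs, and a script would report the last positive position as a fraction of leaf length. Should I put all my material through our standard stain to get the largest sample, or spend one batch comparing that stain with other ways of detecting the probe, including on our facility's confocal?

A profile like yours arises when bound probe is converted into visible signal, so its endpoint marks the last place that signal is detectable. In these primordia, colour staining shows SPCH only at the very base, whereas amplified fluorescence with clearing and confocal imaging also shows apical cells. Scanning more stained leaves could just give you a precise underestimate.

Spend the batch. Prepare primordia of one size by the fluorescence protocol and hybridize them together with one DIG-labelled probe. At detection, divide them among standard colour development, extended development and fluorescence, each with a sense control. For fluorescence, use mouse anti-DIG, goat anti-mouse and Alexa Fluor 488 tyramide, followed by two days in ClearSee containing 1% Calcofluor White and confocal imaging. Accept only clusters of granular dots that the sense control lacks.

If all endpoints agree, scan the standard stain for that stage and preparation. If extended development recovers the extra cells with a blank control, scan that. If only fluorescence reveals them, build your measurement on confocal images.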